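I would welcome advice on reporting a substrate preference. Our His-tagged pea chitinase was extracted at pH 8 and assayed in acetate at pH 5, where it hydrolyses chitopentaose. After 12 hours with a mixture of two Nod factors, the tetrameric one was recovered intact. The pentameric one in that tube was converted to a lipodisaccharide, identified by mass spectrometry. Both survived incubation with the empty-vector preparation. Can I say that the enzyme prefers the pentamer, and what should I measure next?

The usual approach is to read an intact peak as a poor substrate, and its weakness is that routine purification followed by an acidic assay can hide a chitinase's Nod factor activity. That concern arises when chitin oligomers supply the only positive control. Your enzyme, however, cleaved a Nod factor in the very same tube. The preparation and buffer evidently support this activity, so keep both and report the preference.

Next, incubate each Nod factor separately, since substrates in a mixture compete. For the pentamer, measure initial rates over a range of concentrations, stopping before 25% is consumed. Fit v = Vmax[S]/(Km + [S]) and divide Vmax by the molar enzyme concentration to obtain kcat. Repeat with three independent purifications, because batches can differ considerably.

For the tetramer, run a long incubation with more enzyme and a matching empty-vector control. If there is still no product, give an upper bound on the rate from your detection limit. Some Nod factors resist particular hydrolases, so describe this one as not detectably cleaved under your stated conditions.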